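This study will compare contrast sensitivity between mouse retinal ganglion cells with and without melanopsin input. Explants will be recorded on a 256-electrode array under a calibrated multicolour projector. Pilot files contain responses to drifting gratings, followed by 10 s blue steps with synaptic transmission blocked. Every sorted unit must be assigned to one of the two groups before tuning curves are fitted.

Grouping by blockade alone could leave about two thirds of putative melanopsin cells among the controls. Before adding drugs, we will therefore also present cone-matched, rod-saturating steps of high and low melanopsin excitation. This test requires greater late or post-step firing to the high spectrum (p < 0.0025) without an equivalent onset increase. Units meeting either criterion will enter the melanopsin group, because the two sets barely overlap. As findings differ between laboratories, the analyst must check both criteria against melanopsin-knockout recordings before comparing contrast sensitivity.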